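Dear student,

Between α- and β-tubulin, on blots of cells expressing the enzyme TTLL11, runs an unidentified protein. It carries the same glutamate chains that the antibody detects on tubulin, so measuring the region as a whole makes defective enzyme mutants look active on tubulin. Whenever signals crowd together, the best-known contributor collects the credit.

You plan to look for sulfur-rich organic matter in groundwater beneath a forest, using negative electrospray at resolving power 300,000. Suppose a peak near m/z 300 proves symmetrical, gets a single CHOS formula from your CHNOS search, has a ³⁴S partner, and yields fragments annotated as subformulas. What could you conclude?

Your peak is also a region measured as a whole, about 1 mDa across, and everything inside it adds together. The sulfur compound is your tubulin. Its isotope partner supports its presence, but giving it the entire signal could overstate it. The annotations cannot establish purity, since only agreeable fragments receive them.

You could conclude that sulfur is probably there, while unresolved ions containing P, Cl or F may be there too, in addition to isomers. To say more, return to the unfiltered masses and compare precursor-product differences with losses containing those elements, allowing ±0.2 mDa. If such matches recur beyond what decoys give, call the peak possibly mixed or misassigned, widen the assignment, and seek confirmation at higher resolution.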